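Three months after infection, a slice of normal mouse brain can be loaded with prions and show no measurable neuron loss. The damage comes weeks later. If your schedule was adapted from slices that sicken faster, you find nothing for a protective drug to prevent.

A dish of drug-treated Toxoplasma can be just as deceptive. After a week there are no cleared patches among the host cells, yet slow-growing survivors are there, and will make patches by about day twelve. In both dishes, "not yet" gets written down as "never".

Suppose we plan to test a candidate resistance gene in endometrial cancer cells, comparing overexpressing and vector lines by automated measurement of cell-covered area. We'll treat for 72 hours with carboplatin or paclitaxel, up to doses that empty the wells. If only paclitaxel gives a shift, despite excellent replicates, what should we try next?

Before changing genes, notice that the disappointment would rest on one time point. Any outcome that develops slowly can be missing then. Like the infected neurons, our sensitive cells may be doomed but still occupying space, making the gene seem useless against carboplatin. Empty wells at the top dose say little about delayed death lower down.

In ovarian cells, a 72-hour overlap can hide strong carboplatin resistance, probably through such a delay. The evidence is from one line, so we must check ours, and paclitaxel cannot do that for us. Try 120 hours beside 72, in three independent experiments, with lower doses added and untreated wells still growing at the end. If timing is responsible, the later curves should separate. Confirm any separation by colony formation after washout.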